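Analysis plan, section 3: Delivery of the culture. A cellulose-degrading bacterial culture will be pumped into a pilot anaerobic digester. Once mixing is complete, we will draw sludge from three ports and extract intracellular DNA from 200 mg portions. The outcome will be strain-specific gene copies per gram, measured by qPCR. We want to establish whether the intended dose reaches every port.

Cells will be separated before bead-beating, since lysing sludge whole recovers less DNA from newly added bacteria on average. Each portion will receive a PBS-EDTA wash and a trypsin wash stopped with inhibitor, each followed by a 500×g spin. Pooled supernatants will be pelleted at 10,000×g. That pellet will be lysed together with the solids, which raises recovery further in sludge.

Because findings vary among laboratories, a triplicate pilot will compare native 16S yield against washed sludge lysed whole. We will use separation at all ports if it wins, and whole-sample lysis otherwise.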